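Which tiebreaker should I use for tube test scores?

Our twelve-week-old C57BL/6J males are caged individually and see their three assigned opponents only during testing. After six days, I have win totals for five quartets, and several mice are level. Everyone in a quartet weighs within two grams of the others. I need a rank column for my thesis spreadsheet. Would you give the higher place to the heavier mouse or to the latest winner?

Best answer: Among strangers that meet only in a tube, pairwise winners commonly keep flipping through the first week. Even your untied totals may therefore describe no settled hierarchy. The latest win could reverse tomorrow, and weight is uninformative in such closely matched animals.

Let them establish relationships on home ground. Put each mouse into every opponent's cage, one visit at a time, for 30 to 60 minutes under dim red light. Record how long each flees, avoids, curls up or fends upright. With defensive times A and B, the first mouse scores A/(A+B), and a high score points toward low rank. Counting attacks won't give you that prediction.

Afterward, repeat the tube testing for at least seven days, with two round robins a day in opposite orders. Fill in your column once ranks survive four round robins unchanged.

Not every lab sees the same pattern, so test your stability against coin-flip simulations. Any improvement could also reflect extra tube practice. If you want to claim a cause, keep some quartets on a time-matched tube-only schedule.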